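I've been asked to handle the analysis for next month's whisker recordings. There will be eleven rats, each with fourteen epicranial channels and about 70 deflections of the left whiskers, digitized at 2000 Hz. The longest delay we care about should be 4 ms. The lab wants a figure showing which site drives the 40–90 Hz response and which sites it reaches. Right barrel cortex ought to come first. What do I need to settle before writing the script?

My biggest decision is when to combine trials. My instinct is to give all 70 to one General Linear Kalman Filter, but on this kind of EEG at 1000–2000 Hz, with the usual 0.02 constants, that leaves the driver indistinguishable from second place. I wouldn't spot it in the residuals, because the fit can be excellent anyway. Overfitting the many lags is probably responsible, though an update made unstable by near-duplicate lags and trials is also possible. Separate fits work either way.

So the script will do the following.

1. It will keep 2000 Hz and use 0.004 × 2000 = 8 lags.
2. It will set both adaptation constants to 0.02 and fit each trial by itself, giving coefficient matrices A_k(t).
3. For each trial, it will form B(f,t) = I − Σ_k A_k(t) exp(−2πifk/2000). Squared partial directed coherence from channel j to channel m is |B_mj|² / Σ_n |B_nj|².
4. It will average those values across trials and over 40–90 Hz, then sum each sender's connections to the other channels.
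5. It will plot outflow over time, so that I can compare the peak with known barrel cortex latency. I should expect imperfect timing from these slower-adapting fits.

What if the lab later wants accurate latencies? A 4 ms delay is two samples at 500 Hz, so I could downsample with antialiasing and fit jointly with two lags and constants of 0.02–0.05. That recovers the driver and targets with plausible timing. I can't compromise on 1000 Hz, or just cut lags at 2000 Hz, since neither is enough. If someone insists on a full-rate joint fit, I'd first try constants near 0.001 and see whether the driver's lead has a 95% bootstrap interval above zero across rats. That fix is unproven and could miss short-lived links.

The figure is about who drives whom, so I'll fit each trial at the full rate and average.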